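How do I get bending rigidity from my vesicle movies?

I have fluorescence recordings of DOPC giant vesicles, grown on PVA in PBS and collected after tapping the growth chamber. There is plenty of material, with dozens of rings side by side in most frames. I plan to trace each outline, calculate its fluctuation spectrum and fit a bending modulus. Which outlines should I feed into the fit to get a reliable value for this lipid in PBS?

Fit only vesicles that touch nothing, which probably means making a new batch. Fluctuation analysis assumes a freely moving membrane, and contact with neighbors alters shape, tension and motion. Better tracing cannot undo that.

Your adjacent rings are probably clusters created at harvest. In PBS, the membranes swell into crowded caps attached to the PVA, and tapping breaks them away together. It only gives single vesicles readily when salt is low.

Space them out by spreading just 5 µl of 1 mg/ml lipid evenly over a 22 mm circle. After at least two hours under vacuum and about one hour in 1 ml of PBS, release them with a gentle back-and-forth flow of 200 µl from a pipette held just clear of the film. Avoid any tapping. Sonication is also unsuitable, as it introduces tubules and debris. Transfer through a cut tip to a chamber blocked with beta-casein (3 mg/ml, five minutes).

The evidence for this recipe is qualitative, so confirm that you have isolated, tubule-free vesicles before recording. If bunches persist, reduce the lipid.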